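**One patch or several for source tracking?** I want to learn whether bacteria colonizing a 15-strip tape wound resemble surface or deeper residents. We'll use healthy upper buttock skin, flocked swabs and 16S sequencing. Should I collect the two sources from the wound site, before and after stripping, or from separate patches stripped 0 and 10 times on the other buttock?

**Best answer:** Your first scheme characterizes a source after possibly carrying it away. An exhausted source gives mainly background signal, so nothing seems to have come from it.

Tape removes the inhabited outer layers, and by about 15 strips, buttock swabs can lack detectable bacterial DNA. With contaminants standing in for the deep community, you would underrate its resemblance to the colonizers.

Go with separate patches, using about 10 strips for the deep source and 15 for the injury opposite. Make a wound patch for each follow-up too, so earlier swabbing can't disturb later samples. Experience with this cutoff is mixed across labs, so test your tape first by 16S qPCR at 0, 5, 10 and 15 strips, and sample no deeper than you can reliably beat your blanks.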